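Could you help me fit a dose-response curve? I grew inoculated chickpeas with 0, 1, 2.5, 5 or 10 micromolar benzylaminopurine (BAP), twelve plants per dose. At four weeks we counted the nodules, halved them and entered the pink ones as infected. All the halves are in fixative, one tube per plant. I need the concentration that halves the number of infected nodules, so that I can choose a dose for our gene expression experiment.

Rescore the tubes before fitting. At roughly 5 to 10 micromolar BAP, chickpea can form pseudonodules that turn pink by three to four weeks without rhizobia. Counting these would lift the high-dose end of your curve, overstating the concentration you need or hiding inhibition altogether. Peripheral vascular bundles occur in both structures, so you must look at the cells.

1. Grow uninoculated BAP-treated negative references, inoculated solvent-treated positive references, and uninoculated solvent controls to reveal contamination.
2. Cut central 100 micrometre vibratome sections in 3% agarose, including the structures recorded as pink.
3. Stain with 0.05% toluidine blue, pH 4.4, timed on the references.
4. Score large central cells with dark purple contents as infected. Several sections with only smaller, unstained interiors mean uninfected. Ignore walls, and mark decayed specimens unscorable.
5. If you subsample, choose randomly within each plant and multiply its total by its own infected fraction. Never share fractions between doses.

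Fit the curve to these counts. The evidence for pink pseudonodules is limited and qualitative, so let your negative references show how your cultivar behaves.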